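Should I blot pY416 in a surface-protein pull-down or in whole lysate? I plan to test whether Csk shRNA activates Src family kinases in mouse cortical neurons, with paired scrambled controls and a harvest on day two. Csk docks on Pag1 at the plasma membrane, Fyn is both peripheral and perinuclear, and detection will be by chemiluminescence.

Your treatment acts in one place, while its target lives in several. Pooling affected and unaffected material pulls any difference toward zero. Geneticists meet this when a transcription factor's influence in one cell type vanishes among DNA variants from the whole tissue. Here, internal kinase probably swamps the membrane response, inviting a false negative.

Choose the pull-down, since Csk knockdown can raise surface-associated pY416 while leaving the lysate nearly unchanged. Treat intact neurons with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, quench with glycine, and lyse in 1% Triton with phosphatase inhibitors. SDS would detach the unlabeled kinases from their surface partners. Capture on streptavidin, divide pull-down pY416 by input pY416, and compare that ratio within each pair.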